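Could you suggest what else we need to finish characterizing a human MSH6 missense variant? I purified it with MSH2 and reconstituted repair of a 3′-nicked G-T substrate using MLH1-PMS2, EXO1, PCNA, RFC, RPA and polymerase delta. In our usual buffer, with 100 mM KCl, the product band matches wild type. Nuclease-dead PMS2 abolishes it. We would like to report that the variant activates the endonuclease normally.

I would hold that claim until you have varied the salt. Your PMS2 control shows that repair uses the endonuclease, but a variant can pass it at 100 mM KCl and barely activate nicking at 140 mM. Lower salt may stabilize a weakened contact, though that is unproven.

First, work out the real total in each tube. Multiply each addition's salt concentration by its volume, sum these, and divide by the reaction volume. Include storage buffers and even out any differences.

Next, run variant and wild type together at 100 and 140 mM. Should wild type falter, back off to the highest concentration that preserves its activity. At those same totals, measure nicking without EXO1, RPA or polymerase, probing the nicked strand after a denaturing gel.

From at least three experiments, divide the background-subtracted variant signal by the background-subtracted wild-type signal. A ratio that drops with added salt reveals a defect.

These concentrations rest on narrow evidence from yeast, so let your human wild type set the range. Even a steady ratio needs confirmation by cellular complementation.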